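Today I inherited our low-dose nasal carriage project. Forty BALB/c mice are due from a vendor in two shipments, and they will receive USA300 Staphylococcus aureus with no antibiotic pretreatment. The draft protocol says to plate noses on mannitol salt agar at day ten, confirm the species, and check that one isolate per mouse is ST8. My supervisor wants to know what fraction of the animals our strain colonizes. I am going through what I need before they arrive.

An ST8 colony from a purchased mouse may descend from bacteria it carried on arrival. Residents can share USA300's seven-gene sequence type and may exclude it, so this draft could score total failure as total success. The evidence comes from incidental findings at one facility, so I must check our own animals.

I'll take nasal and fecal cultures from both shipments before dosing, bank the isolates, and set carrier cages aside. Each shipment needs separately caged shams, which should stay negative.

The essential change is to sequence the spa repeats of endpoint colonies beside the stock and banked isolates. A different type indicates another strain. If residents share our spa type, or a baseline is missing, I'll compare whole genomes.

One colony is too few. I'd miss a strain at frequency f with probability (1 − f)^n, so I'll pick 14 at random for about 95% detection of a 20% minority.

I'll report the fraction of mice with confirmed USA300 and estimate burden as total count times the matching fraction.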